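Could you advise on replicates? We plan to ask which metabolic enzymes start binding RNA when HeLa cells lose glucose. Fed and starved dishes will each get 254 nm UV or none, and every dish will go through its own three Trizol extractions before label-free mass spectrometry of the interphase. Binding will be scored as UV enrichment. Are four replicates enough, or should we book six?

Before choosing a number, look at what you are replicating. Your score credits everything recovered above a blank to one component. If something else accumulates in the sample but not in the blank, it gets that credit too. X-ray measurements of metal bound to peptide aggregates can come out far too high, probably because the aggregates also collect salt that subtracting a salt solution fails to remove.

Your extra material is free protein. More of it reaches the interphase when crosslinked complexes are present, so a separately extracted unirradiated dish underestimates the background. An enzyme that never touches RNA can be enriched in all six replicates.

Spend the effort on SILAC isotope labelling. For each glucose condition, mix equal amounts of differently labelled irradiated and unirradiated cells before extraction, so that free protein from both is carried equally. From their intensities, CL and nCL, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Compare conditions only for proteins above 3, and set replicate numbers from the scatter in a pooled pilot. Before calling any enzyme a binder, immunoblot equal aliquots with and without RNase, taken before protease digestion, and require RNase to strengthen the band at its normal mass.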